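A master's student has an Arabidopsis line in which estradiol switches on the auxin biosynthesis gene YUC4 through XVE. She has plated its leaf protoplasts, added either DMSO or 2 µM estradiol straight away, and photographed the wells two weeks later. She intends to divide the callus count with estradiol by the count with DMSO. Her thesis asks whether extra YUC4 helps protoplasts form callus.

**1. Would a ratio near one show that YUC4 does nothing?**

No. XVE can leak, and a little extra auxin synthesis may already promote callus. The DMSO wells would then contain the benefit, which the division cancels. Strong induction could even overshoot and make a helpful gene look inhibitory.

**2. Which experiment would answer her question?**

She should plate wild type alongside the line at equal density and give both no treatment, vehicle, or 0.1, 1 or 5 µM estradiol, with 0.1% DMSO in all treated wells. Across three independent isolations, analyzed as blocks, she should compare calli per protoplast between genotypes under each treatment, including zero estradiol, and correct for multiple tests. An uninduced advantage needs support from RT-qPCR and a second line, since insertion site or cell quality could also explain it.

**3. When should she add estradiol?**

She should try both plating and just before the first divisions, often day 4, in separate wells. Later induction can work better, but the evidence is narrow, so she should time the divisions in her own cultures.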